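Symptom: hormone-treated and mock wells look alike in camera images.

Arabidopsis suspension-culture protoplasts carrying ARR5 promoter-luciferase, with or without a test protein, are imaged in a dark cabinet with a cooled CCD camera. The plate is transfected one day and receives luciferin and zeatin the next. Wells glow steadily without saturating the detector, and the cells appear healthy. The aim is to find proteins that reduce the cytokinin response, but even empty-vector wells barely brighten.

**Likely causes.** A camera faces the same biological limits as a luminometer. During an overnight wait, basal light rises and conceals induction, presumably through luciferase accumulation. The reporter is also weakly inducible by itself, apparently because B-type response regulators are scarce. Longer exposures collect more background along with the response.

**Remedy.** Change both the timing and the plasmid mix.

1. Transfect about 200,000 protoplasts with 3 µg reporter, 1 µg ARR2 plasmid and 1–2 µg test plasmid or empty vector.
2. Six hours later, split each sample between two wells, add D-luciferin to 200 µM and image every five minutes.
3. After another hour, add 1 µM trans-zeatin or mock and image for ten hours.
4. Integrate each well's post-treatment intensity and subtract mock from zeatin to obtain S. Inhibition is 1 − S(test protein)/S(empty vector).

**Check.** ARR2 should produce a clear rise that co-expressed ARR22 blocks. The timing rests on one dark-grown culture, so compare starts between six and eight hours in yours. Normal induction of endogenous transcripts does not prove that the reporter is responsive.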